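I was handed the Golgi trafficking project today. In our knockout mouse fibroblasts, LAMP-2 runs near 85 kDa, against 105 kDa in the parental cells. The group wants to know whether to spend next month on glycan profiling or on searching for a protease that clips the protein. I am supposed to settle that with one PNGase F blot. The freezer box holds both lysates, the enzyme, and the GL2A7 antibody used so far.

The decision rests on whether the bands converge after digestion, so I need to see both products. With GL2A7, I should expect two blank lanes, because PNGase F can abolish its recognition of mouse LAMP-2. That would say nothing about convergence, and it could look misleadingly like proteolysis.

My first job is therefore to order an antibody validated on the deglycosylated protein. I will try a cytoplasmic tail antibody of the right isoform, remembering that clipping could remove its epitope.

Each genotype gets a digest and an identically handled tube without enzyme. I will check those same reactions for a LAMP-1 shift using C54H11. Since the GL2A7 loss is not seen consistently across labs, I will also test that clone on spare lanes.

Intact chains should land around 40-50 kDa. If both genotypes meet there, I will recommend glycan profiling. If a gap remains despite good digestion, I need to consider O-glycans as well as a shorter polypeptide. I will not commit anyone's month on the basis of empty lanes.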